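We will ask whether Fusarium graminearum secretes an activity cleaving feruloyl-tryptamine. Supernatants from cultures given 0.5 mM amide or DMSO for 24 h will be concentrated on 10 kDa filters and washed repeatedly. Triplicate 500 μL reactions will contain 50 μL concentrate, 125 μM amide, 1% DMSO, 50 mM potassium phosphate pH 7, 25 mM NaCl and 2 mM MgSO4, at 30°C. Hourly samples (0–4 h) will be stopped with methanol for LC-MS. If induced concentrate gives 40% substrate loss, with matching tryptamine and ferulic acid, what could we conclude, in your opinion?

Concentrating a supernatant and assaying it works best for soluble, stable enzymes in a liquid that is free of cells and whose small molecules wash through the filter. Your material mostly fits, but a filamentous fungus fed a fairly hydrophobic amide raises two questions.

The first is whether the activity is really extracellular. Conidia and hyphal fragments would be retained by the filter, and damaged hyphae can leak enzymes. Stray cells would have to hydrolyse about 25 nmol per reaction in four hours while leaving both products unconsumed, although the fungus can metabolise them. That is unlikely in a properly clarified supernatant, and 0.2 μm filtration removes the possibility. Leakage is harder to exclude formally, but substantial lysis is not expected at 24 hours unless the amide visibly harms the culture. A cytosolic marker enzyme would check that if growth looks poor.

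The second is whether the products could appear without catalysis, through carryover or spontaneous hydrolysis. Your 40% loss corresponds to 50 μM of each product, so after the tenfold dilution the washed concentrate would need to contain about 500 μM, essentially the entire inducing concentration. It would also show up at time zero. This amide should hardly hydrolyse at pH 7 and 30°C, while adsorption, precipitation or oxidation could remove substrate but would not yield matching tryptamine and ferulic acid.

I think you could conclude that amide-treated cultures contain an extracellular activity, retained by a 10 kDa filter and most likely a secreted enzyme, that hydrolyses the amide bond of feruloyl-tryptamine. A boiled aliquot would be a simple confirmation that it is a protein. You could also call it inducible if the DMSO concentrate is clearly less active for equivalent biomass. The result would not yet identify the enzyme or show that this amide is its preferred substrate.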